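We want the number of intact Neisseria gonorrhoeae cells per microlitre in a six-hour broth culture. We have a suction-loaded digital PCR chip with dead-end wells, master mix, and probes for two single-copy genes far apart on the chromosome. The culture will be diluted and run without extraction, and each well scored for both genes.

A confined cell delivers both genes to one well, whereas fragments mostly deliver one. With negative fractions qA and qB for each gene and q0 for both, independent fragments cancel, leaving cells per well = ln[q0/(qA × qB)].

This requires cells to stay whole until confined. PCR reagents can lyse gonococci, so premixing scatters their genes, and hurrying only shortens that exposure. Confinement must therefore come first. Partly fill the wells with cells in PCR-compatible medium, add concentrated mix, then seal with oil. The gain over rapid premixing is unquantified, so run both.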